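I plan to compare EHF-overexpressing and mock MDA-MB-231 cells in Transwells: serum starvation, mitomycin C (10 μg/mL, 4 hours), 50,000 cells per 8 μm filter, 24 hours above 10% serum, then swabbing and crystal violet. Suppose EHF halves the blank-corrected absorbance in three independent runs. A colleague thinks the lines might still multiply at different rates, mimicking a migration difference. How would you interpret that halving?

Crystal violet reports how much cell material is under the filter, however it got there, so division could in principle contribute. What matters is how much division is possible in 24 hours after mitomycin C.

To produce a twofold difference by growth alone, the mock cells would need one whole doubling more than the EHF cells during the assay. Untreated MDA-MB-231 cells take roughly a day or somewhat longer to double. The mock cells would therefore have to grow at full speed, as though the drug had done nothing, while the EHF cells stopped completely. Yet both have been serum-starved and given 10 μg/mL mitomycin C for four hours, an ample treatment that crosslinks DNA and blocks division well beyond your assay window. Even if a tenth of the mock cells escaped and divided, and none of the EHF cells did, the EHF signal would be about 91% of mock, far from the 50% you are supposing.

I would interpret the halving as reduced migration. With equal seeding and the same result in three independent runs, it means that EHF overexpression roughly halves the movement of these cells through the filter towards serum. Report the blank-corrected absorbance relative to mock, show the three runs individually, and state that proliferation was blocked with mitomycin C.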